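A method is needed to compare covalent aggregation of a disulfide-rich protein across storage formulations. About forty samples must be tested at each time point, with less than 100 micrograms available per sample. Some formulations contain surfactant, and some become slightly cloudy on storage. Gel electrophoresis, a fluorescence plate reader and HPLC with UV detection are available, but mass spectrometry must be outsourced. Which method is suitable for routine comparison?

Use nonreducing SDS-PAGE with densitometry. It separates covalent oligomers from monomer, tolerates surfactant, needs only micrograms, and fits forty samples on a few gels.

- Resuspend each sample and take about 10 micrograms without spinning or filtering, since the cloudy material may contain most of the aggregate.
- Add SDS buffer near pH 7 containing 20 mM fresh N-ethylmaleimide to prevent disulfide scrambling. After 15 minutes, split it, add 100 mM DTT to half, and heat both at 70°C for ten minutes.
- Load 2 to 3 micrograms on gradient gels, running reduced samples separately. Include an aliquot of frozen starting material on every gel.
- Stain with colloidal Coomassie or a fluorescent stain, checking linearity once with a dilution series.
- Report the percentage of lane signal above the monomer, plus monomer recovery against the reference, which catches material too large to enter the gel. Bands that disappear with DTT are disulfide-linked.

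If the best formulations differ by only a few percent, compare them by denaturing size-exclusion HPLC, which is more precise but slower. Native size exclusion is better for total soluble aggregate, but misses precipitate and cannot distinguish covalent from noncovalent species. Surfactant interferes with many plate reader aggregation dyes, and mass spectrometry is worth outsourcing only if you need to identify the linkages.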